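One measurement cannot distinguish two things that give the same reading. In X-ray spectra of two-iron enzymes, a strong peak just before the absorption edge is often taken to prove an open arrangement of iron and oxygen. Yet calculations show that a distorted closed arrangement can give an equally strong peak. Deciding requires independent properties, such as the distance between the irons.

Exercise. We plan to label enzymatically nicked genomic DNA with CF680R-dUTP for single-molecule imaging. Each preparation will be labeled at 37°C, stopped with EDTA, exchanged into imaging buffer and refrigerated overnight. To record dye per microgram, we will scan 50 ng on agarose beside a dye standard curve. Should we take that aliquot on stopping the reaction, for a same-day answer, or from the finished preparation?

Solution. The assay accepts one observation, fluorescence at a certain distance from the well, as proof of labeled DNA. Anything else producing that observation will be accepted too. The bright band is like the strong X-ray peak, and unattached fluorescent material is the rival explanation. Here, however, the two sources add together, so a poorly labeled preparation could pass inspection. They can also be physically separated, which makes the remedy simpler.

CF680R-dUTP stocks contain fluorescent impurities that comigrate with genomic DNA, even though free nucleotide runs well clear. The standard curve merely converts their light into apparent incorporation. Sample the finished preparation, and make sure that its buffer exchange is done on a P30 gel-filtration spin column, which holds back small molecules and lets DNA through. Process no-DNA and no-polymerase controls identically, purifying again unless they are nearly blank. Subtract the no-polymerase intensity, and calculate dye per microgram from the DNA measured after the column.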